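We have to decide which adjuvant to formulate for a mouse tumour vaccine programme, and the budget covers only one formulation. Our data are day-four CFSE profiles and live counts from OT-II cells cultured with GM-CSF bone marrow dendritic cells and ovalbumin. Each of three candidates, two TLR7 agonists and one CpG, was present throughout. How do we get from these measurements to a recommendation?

Start with what produces a count. As a rough model, write R = B × A × F, where B is the antigen-only response, A is the candidate's stimulation, and F is the fraction of the response left after the suppression it induces. Dividing by B gives A × F, so the existing data cannot distinguish a weak stimulant from a strong suppressor.

F depends on two mediators, nitric oxide and prostaglandin E2. Removing nitric oxide leaves PGE2 holding the cells back. Bringing F towards one therefore requires blocking NO synthase and cyclooxygenase together, and the design follows from that.

1. Seed 1×10^5 dendritic cells and 5×10^5 labelled T cells per well in 48-well plates. Test vehicle and each candidate with and without 25 μg/ml ovalbumin.
2. At seeding, divide all conditions among solvent, 40 μM L-NMMA, 10 μM indomethacin, and the pair.
3. Because F can approach zero with protein, also run 0.1 μM cognate peptide without inhibitors.
4. Measure division, live numbers and death on day four, plus nitrite, PGE2 and IFN-γ. If rescue is partial, titrate the drugs against the remaining mediators.
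5. Inhibitors also raise B, so calculate Q = R(candidate plus antigen) ÷ R(antigen alone) within each arm. With both drugs, Q approximates A. With solvent, it reflects A × F.
6. Test dependence on time and precursor number using 5×10^3 T cells and 1×10^5 dendritic cells for two weeks, refreshing the medium. Add congenic reference cells at harvest, and calculate count = (target events ÷ reference events) × reference cells added.

Choosing the largest A would discard F, which may matter in animals. Low uninhibited suppression and low mediator output may identify the better adjuvant, although support is slight and correlative. Before spending the formulation budget, compare expansion in immunised mice near day eleven. Leave the inhibitors out of the vaccine, as they are assay tools.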